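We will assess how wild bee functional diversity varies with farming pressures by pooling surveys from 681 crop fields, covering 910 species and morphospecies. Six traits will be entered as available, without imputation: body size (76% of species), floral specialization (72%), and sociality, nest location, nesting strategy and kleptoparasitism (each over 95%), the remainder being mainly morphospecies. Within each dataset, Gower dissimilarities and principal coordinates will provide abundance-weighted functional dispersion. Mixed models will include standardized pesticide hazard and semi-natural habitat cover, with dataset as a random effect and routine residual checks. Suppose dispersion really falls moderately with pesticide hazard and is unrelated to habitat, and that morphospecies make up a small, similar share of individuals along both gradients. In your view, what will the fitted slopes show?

Gower dissimilarity uses whichever traits a pair shares, so missing body size or floral specialization shifts weight onto the other four traits. To create or conceal a moderate trend, the resulting errors would need to affect many individuals or track a stressor. Here the gaps fall mainly among morphospecies, which make up a small, steady share of individuals. Abundance weighting gives them little influence on either the community centroid or the mean distance from it, so gaps in roughly a quarter of species should add only slight error.

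Principal coordinates introduce a related concern, because incomplete Gower matrices can produce negative eigenvalues, and correcting these can compress contrasts in dispersion. The same correction applies to every field within a dataset, however, so it may alter effect size somewhat but is unlikely to reverse a trend or generate a habitat association. The dataset random effect accommodates baseline differences among the separately constructed trait spaces.

With 681 fields, the fitted slopes should recover the underlying pattern. The pesticide hazard slope should be moderately negative, perhaps slightly attenuated, and the semi-natural habitat slope should be near zero, with an interval that most likely includes zero.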